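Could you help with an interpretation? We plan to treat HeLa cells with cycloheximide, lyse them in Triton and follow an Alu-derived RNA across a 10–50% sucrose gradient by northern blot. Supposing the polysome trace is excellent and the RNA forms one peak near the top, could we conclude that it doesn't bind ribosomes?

Your readout counts only contacts that outlast the preparation. Weak ones break first, while sturdy controls still look fine. Similarly, RNA–DNA hybrids at freshly induced yeast genes can go undetected, probably lost during extraction, while a control gene's hybrids persist.

Your polysomes are the sturdy control, so a bound RNA could fall off and be declared free.

Holding such an RNA in place can take far more fixation than polysome protocols use: about 2% formaldehyde on intact cells for 10 minutes at room temperature. Quench with glycine and sonicate, which fixed polysomes survive. Try 0, 0.5, 1, 2% and one higher dose, accepting broader peaks. Choose the dose where the RNA's share at 40S and heavier levels off, or the highest that still allows efficient lysis.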